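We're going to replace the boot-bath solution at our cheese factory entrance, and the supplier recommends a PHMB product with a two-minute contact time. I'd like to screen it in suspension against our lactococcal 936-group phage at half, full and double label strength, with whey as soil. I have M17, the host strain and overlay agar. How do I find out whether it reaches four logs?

Follow each strength beyond two minutes. PHMB counts can drop and then climb, or conflict between dilutions, so one sparse plate could pass a poor product.

Mix 10 µL lysate, 90 µL water and 100 µL 10% whey for 2 minutes, targeting roughly 10⁷ plaque-forming units (PFU) per mL. Add 800 µL sanitizer or water. At 2, 10, 20 and 30 minutes, pipette 20 µL into 980 µL neutralizer. Try M17 with 3% each of Tween 80 and sodium thiosulfate and 0.3% each of L-cysteine and L-histidine.

Overlay a tenfold series extending past where you expect plaques to vanish. For every plate, PFU/mL = plaques × 50 ÷ (mL plated × fractional dilution).

Also seed neutralized product and water with equal phage. If the product recovers clearly less, improve the neutralizer and start again.

Steady results earn a log reduction in PFU. If titers rebound or conflict more than the water counts do, state only minimum survival, your highest well-supported titer from two minutes on. Reject any strength whose survivors clearly exceed 0.01% of the water control.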